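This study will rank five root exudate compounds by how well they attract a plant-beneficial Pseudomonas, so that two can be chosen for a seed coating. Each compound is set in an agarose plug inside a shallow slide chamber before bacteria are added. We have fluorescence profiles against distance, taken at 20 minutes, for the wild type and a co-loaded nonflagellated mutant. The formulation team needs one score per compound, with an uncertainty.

Scores will be referenced to swimming cells, which requires additional chambers. The nonflagellated mutant may be nearly missing beside each plug, probably because it cannot quickly cross liquid left undisturbed during filling. Scores divided by its signal could rank compounds by the width of that empty zone.

We will run wild type against buffer-only plugs and, where available, motile receptor mutants against each compound, all imaged at 20 minutes. Background-subtracted profiles will be binned every 10 µm from the visible gel edge and scaled to their distant plateaus. The score will be the mean scaled wild-type signal in a fixed window beside the plug, divided by the same quantity for buffer. Receptor mutants should score near one. Uncertainty will come from about four independent plugs per condition, each averaged over opposite sides.

No general width is established for the empty zone, so we will measure where our nonflagellated signal reaches half its plateau and check that the zone also occurs with buffer. That signal will not enter the ranking.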